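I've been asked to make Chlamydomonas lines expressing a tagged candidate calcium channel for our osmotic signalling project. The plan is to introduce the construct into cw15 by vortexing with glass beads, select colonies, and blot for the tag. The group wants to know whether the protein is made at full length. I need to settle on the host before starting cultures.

Seeing cw15 in an osmotic project makes me pause. If I were imaging dye-loaded cells on glass during a near-water shock, it would give no detectable calcium spikes, and I'd need walled CC1021 or CC125.

But my readouts are colonies and a band on a blot, and neither depends on a spike. What matters for glass beads is getting DNA into the cell, and a wall physically obstructs that. A wall-deficient host is just what this job needs. I'll start cw15 and transform it as planned, with a no-DNA control.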